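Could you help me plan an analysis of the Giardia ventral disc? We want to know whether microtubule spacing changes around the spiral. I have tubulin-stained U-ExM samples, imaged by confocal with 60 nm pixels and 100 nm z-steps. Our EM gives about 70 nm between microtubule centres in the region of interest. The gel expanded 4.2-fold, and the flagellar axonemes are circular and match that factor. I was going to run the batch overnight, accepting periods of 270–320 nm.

Measure the disc's own period with a wide search before you commit to 270–320 nm. Your axonemes cannot calibrate the disc. Trypanosoma brucei can have round axonemes, cell length and gel all near 4.7-fold while its corset sits at about 300 nm, an apparent sixfold expansion. Whether your disc departs from the gel, and in which direction, has to be measured.

1. Select about ten patches around the spiral, lying flat and near the coverslip. Average only the planes through the microtubule sheet.
2. Run a 2D Fourier transform on each. Your prediction is 294 nm, so inspect about 235–590 nm (0.8–2 times), at right angles to the microtubules.
3. Write down the dominant band's edges, converting with period = 1/frequency.
4. Invert the band and its complement separately. The stripes should fall almost wholly in the first image.
5. Centre the overnight window on the observed mean, and include the full regional variation, since that is your question.
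6. Give period/70 nm as the apparent local factor alongside 4.2.

Leave out unresolved bundles, and don't present distances divided by 4.2 as native spacings.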